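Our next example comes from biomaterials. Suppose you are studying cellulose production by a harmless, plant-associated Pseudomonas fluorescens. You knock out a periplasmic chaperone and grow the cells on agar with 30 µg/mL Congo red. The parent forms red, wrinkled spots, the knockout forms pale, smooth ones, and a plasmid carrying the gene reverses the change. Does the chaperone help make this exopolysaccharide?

Congo red can inhibit cells with faulty envelopes at the very doses we use for staining. Less growth means less color, and your plasmid would rescue that too. So count colonies from dilutions plated with and without dye, divide the first titer by the second, and compare strains. Then try calcofluor white and trypan blue separately, with a cellulose-negative control, at doses allowing equal growth. Poor survival with normal alternative staining means dye sensitivity without detectable polymer loss. We don't know how widespread this is, which is why you test your own organism.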